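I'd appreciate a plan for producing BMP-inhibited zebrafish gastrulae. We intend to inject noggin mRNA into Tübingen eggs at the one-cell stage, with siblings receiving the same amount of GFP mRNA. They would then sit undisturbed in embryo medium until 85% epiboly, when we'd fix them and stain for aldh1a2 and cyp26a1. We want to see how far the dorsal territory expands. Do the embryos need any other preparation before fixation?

They don't. Inject through the chorion and let them develop inside it.

Early chorion removal matters when zebrafish are bathed from late blastula in 10 μM water-dissolved dorsomorphin dihydrochloride, where intact embryos can show much less dorsalization than dechorionated ones. Your inhibitor will be translated inside the embryo from the mRNA you deliver. No bath drug is involved, so that concern gives you no reason to handle fragile young embryos more than usual.

Calibrate the injection volume, inject both groups from the same clutch, and keep some uninjected siblings to reveal any injection damage. Raise them at 28.5°C and clear out unfertilized or injured eggs after a few hours. Fix at 85% epiboly, then peel the fixed embryos as part of the normal in situ preparation.

Measure how far strong aldh1a2 staining extends around the margin, and score cyp26a1 in its ventral domain, separately from the margin and anterior neurectoderm. If dorsalization is weak, look at mRNA quality and the amount injected. Go ahead with the injections as planned.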